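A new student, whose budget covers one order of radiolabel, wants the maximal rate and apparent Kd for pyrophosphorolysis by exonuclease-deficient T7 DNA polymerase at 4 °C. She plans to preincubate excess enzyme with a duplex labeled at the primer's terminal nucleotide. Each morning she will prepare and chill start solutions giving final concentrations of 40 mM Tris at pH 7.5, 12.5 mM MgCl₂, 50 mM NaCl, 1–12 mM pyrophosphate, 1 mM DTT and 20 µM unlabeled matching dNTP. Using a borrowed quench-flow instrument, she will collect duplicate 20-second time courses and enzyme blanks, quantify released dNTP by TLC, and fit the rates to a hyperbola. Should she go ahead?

The labeling scheme is sound. Excess enzyme should put most of the duplex into complex, the exonuclease deficiency limits competing label release, and TLC separates dNTP from any dNMP. The unlabeled dNTP dilutes the released nucleotide and refills the primer end, so little label should be reincorporated. Tris becomes more alkaline on cooling, but that affects every reaction alike and should not create a false saturation curve.

The start solutions are more worrying. With equal-volume mixing, they would contain up to 24 mM pyrophosphate and as much as 25 mM magnesium, standing cold for hours. Magnesium pyrophosphate is poorly soluble and is likely to precipitate under those conditions, although the onset is hard to predict. The upper points of the titration would then contain less dissolved substrate and metal than intended, and the losses could grow through the day. Solids could also obstruct the borrowed instrument. Enzyme blanks would reveal none of this chemistry, and duplicates from the same solution could agree well.

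Even without precipitation, the points differ in more than pyrophosphate. At 1 mM, magnesium is in large excess, whereas at 12 mM most of it is chelated, leaving little for the polymerase's second metal site. Either effect could flatten the curve into a convincing hyperbola with a misleading maximal rate and Kd.

She should go ahead only after moving the magnesium into the enzyme and DNA syringe, so that it first meets pyrophosphate when the reaction starts. Before ordering label, she should also rehearse that mixing in a cuvette at 4 °C, adjusting total magnesium at each pyrophosphate concentration to keep calculated free magnesium near 2 mM, and retain only concentrations that show no rise in light scattering for well beyond 20 seconds. If that range does not reach saturation, the defensible result is the ratio of maximal rate to Kd, with lower bounds on each.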